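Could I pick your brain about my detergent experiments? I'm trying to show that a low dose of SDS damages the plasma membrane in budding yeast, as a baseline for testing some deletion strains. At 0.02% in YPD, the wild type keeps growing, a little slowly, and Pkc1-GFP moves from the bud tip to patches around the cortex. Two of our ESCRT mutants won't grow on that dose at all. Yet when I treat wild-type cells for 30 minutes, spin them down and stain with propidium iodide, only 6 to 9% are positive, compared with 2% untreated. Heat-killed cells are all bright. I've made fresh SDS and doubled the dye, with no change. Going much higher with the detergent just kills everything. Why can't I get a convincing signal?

Most likely your wild-type cells repair the damage before they meet the dye. Small wounds can reseal within seconds to minutes, so PI added after a spin mainly counts cells that failed to recover. Continued growth, Pkc1 relocalization and ESCRT sensitivity all fit that picture, and your heat-killed control shows that the stain works.

Add PI, at about 5 µg/ml, together with the SDS, and include 20 mM pH-adjusted EGTA, because calcium-dependent repair appears to close most wounds before much dye enters. Compare no addition, SDS alone, EGTA alone and both, all with dye. High uptake only with both supports wounding followed by rapid resealing. EGTA may also sensitize cells, so that percentage is not an exact wounding rate for normal medium. Run an ESCRT mutant with and without SDS too.

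Sample at 5, 15, 30 and 60 minutes without spinning, and compare whole fluorescence distributions by cytometry. Repaired cells will be far dimmer than dead ones, so a gate based on heat-killed cells could miss them. If you already have cytometry files, check whether the negative peak has shifted.

SDS can also bind cationic dyes like PI. Stain heat-killed cells with and without SDS to check for interference. Avoid potassium buffers, which precipitate the detergent.

If uptake remains weak, try DAPI, or score the fraction of cells with cortical Pkc1 patches and pair it with calcium entry measured by a cytosolic GCaMP reporter. Pkc1 also responds to cell wall stress, so it cannot establish membrane damage alone. You can also stain gently digested cells with red Annexin V and Calcofluor white. Count cells with Annexin patches at chitin spots, which mark wounds, but ignore patches at chitin rings, since these bud scars can stain without treatment.

I would stay at 0.02% and plate some cells from each condition to confirm survival. A dose that wild type tolerates and repair mutants cannot is just what you want for testing deletions, and your current protocol may already be a good assay for mutants that die quickly, though ESCRT mutants can survive for hours.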